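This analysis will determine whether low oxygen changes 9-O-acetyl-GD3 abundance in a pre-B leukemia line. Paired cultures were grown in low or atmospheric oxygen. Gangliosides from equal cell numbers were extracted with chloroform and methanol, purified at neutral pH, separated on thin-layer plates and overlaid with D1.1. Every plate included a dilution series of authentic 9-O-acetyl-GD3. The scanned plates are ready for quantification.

Overlay signals arise when antibody binds lipids that have migrated to characteristic positions on a plate. Position relative to the standard supports identity, and intensity reflects amount.

Attribution becomes difficult when D1.1 also encounters proteins. In pre-B ALL lysates it recognizes many, among them a roughly 100 kDa species assigned to sialylated nucleolin and one of about 75 kDa. O-acetylated sialic acids on proteins can persist even through Western blotting, and whole-cell staining cannot be credited solely to lipid. Here, extraction and purification removed the proteins before antibody was applied, so ordinary densitometry is appropriate. Neutral conditions also avoided alkaline loss of the acetyl group.

We will integrate the band that comigrates with the standard and subtract local background. Each plate's standard curve will convert intensity to amount, and samples outside its working range will be rerun. We will express amounts per million cells and report the geometric mean ratio between paired cultures with its 95% confidence interval. A difference will be interpreted as a change in ganglioside content.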